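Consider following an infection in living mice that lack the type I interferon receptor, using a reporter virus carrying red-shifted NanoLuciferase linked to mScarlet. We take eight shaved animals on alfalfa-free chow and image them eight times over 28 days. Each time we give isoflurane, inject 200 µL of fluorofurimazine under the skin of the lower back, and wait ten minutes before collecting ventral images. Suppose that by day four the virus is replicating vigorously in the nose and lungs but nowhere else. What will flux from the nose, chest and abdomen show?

The familiar routine of injecting substrate, waiting ten minutes and imaging grew up around firefly luciferase and D-luciferin. It relies on a soluble substrate that reaches the tissue, light that can escape, and little emission without enzyme. Each needs checking for a NanoLuc reporter in the airways.

Delivery would be a concern with poorly soluble furimazine, but fluorofurimazine was designed for better solubility and availability in animals. Absorption from under the skin is gradual, so ten minutes may fall short of the peak. Nevertheless, the lungs and nasal mucosa are well perfused, and a loss of perhaps a few fold would not conceal vigorous replication.

Light escape matters more for the chest. Native NanoLuc emits blue light that haemoglobin absorbs strongly, whereas the red-shifted construct supplies longer wavelengths that cross the chest wall better. Lung light will still be attenuated and blurred more than nasal light, but erasing it would require losses as large as the whole margin over background, which for a vigorous infection is plausibly several orders of magnitude.

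Substrates of this family can also glow faintly without luciferase, especially where concentrated. An intraperitoneal dose could place that glow in the abdomen, but here the depot lies on the back, with the body between it and the camera. Circulating substrate and scattered chest light may add a little abdominal flux, though it should be far below that of infected sites. No excitation light is used, so gut autofluorescence does not contribute.

On day four, flux should therefore be clearly raised over the nose and chest, while the abdomen stays at or near the level of an uninfected mouse given substrate. The nose should appear as a compact bright focus and the chest as a more diffuse one. The pattern will correctly locate the infection, although the ratio of nose to chest flux will not equal the ratio of viral loads.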